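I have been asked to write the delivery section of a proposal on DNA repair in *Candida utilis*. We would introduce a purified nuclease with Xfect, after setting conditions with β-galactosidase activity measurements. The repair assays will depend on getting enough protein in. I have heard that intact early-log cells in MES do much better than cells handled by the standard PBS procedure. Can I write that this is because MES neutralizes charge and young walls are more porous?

No, those two ideas belong in the proposal only as candidates. The effect itself I can state outright. Xfect delivers active β-galactosidase into intact *C. utilis*, with total activity like that of spheroplasts. Early-log cells in salt-free MES give about two and a half times the total of the standard PBS procedure. I can also say that MES raises the signal because cells acquire more protein, and that antibody and GFP benefit too.

My sentence will be: "We will use intact early-log cells in salt-free MES, conditions that increase protein acquisition, perhaps through charge neutralization and greater wall porosity." I won't draw a path through the wall in the figure, since that path is unknown.

Now for what the work needs.

1. I will grow cells in YPD, harvest below OD600 1, and resuspend at 4 × 10⁷ per mL in 10 mM MES, pH 6.0, with no salt. These are the choices that matter most.
2. I will premix 4 µg of β-galactosidase with Xfect for 30 minutes at room temperature, taking dose and volume from the manual. A control gets protein alone.
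3. Cells will be exposed for an hour at 30°C and washed in PBS.
4. Surface protein counts toward the total but cannot cut a chromosome, so I need the internal figure. I will apply 1% trypsin in PBS for 5 minutes at 37°C, then wash, lyse and assay.
5. I will check that the nuclease tolerates the buffer, deliver it, and look for cleavage of its genomic target. Cargo trapped in endosomes or vacuoles also escapes trypsin, and I could otherwise mistake failed nuclear delivery for fast repair.

Enzyme clinging to walls might conceal an internal advantage for spheroplasts. My contingency for poor delivery will therefore be to transfect both forms in one osmotically supported buffer and compare equal numbers after trypsin. The main plan goes in with intact early-log cells in MES.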